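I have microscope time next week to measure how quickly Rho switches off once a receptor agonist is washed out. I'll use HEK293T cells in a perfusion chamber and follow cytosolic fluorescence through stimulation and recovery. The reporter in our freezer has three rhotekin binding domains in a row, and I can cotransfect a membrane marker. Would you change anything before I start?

Stringing domains together is the standard way to strengthen a reporter, and it backfires with paired WASp CRIBs, which start out on the membrane in HeLa cells expressing a recruitable Cdc42 activator. Yours, however, is the triple rhotekin reporter in HEK293T cells, where it goes to the membrane and comes back. That is just what a washout needs.

Transfect it unchanged with your marker. Subtract background, normalize each cytosolic trace to its baseline, and leave out cells that change shape. Then report the time from washout to half recovery.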